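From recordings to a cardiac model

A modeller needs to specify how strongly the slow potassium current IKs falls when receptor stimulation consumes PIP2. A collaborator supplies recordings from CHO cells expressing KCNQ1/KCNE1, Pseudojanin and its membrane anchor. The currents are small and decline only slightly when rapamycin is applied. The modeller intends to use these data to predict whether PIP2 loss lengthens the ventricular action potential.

Most people would feed the after/before ratio into the model. However, Pseudojanin works before recruitment and, with its anchor, can nearly silence IKs, making a sensitive current appear resistant. First obtain rapamycin-free recordings with active and phosphatase-dead enzyme, both with anchor, retaining fluorescent cells however small their currents. Divide current by capacitance and calculate basal inhibition = 1 − (mean active density / mean dead density). If the loss is substantial, the ratio describes only a remnant and cannot set the model's sensitivity. Experience varies among laboratories, so test the collaborator's own system.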